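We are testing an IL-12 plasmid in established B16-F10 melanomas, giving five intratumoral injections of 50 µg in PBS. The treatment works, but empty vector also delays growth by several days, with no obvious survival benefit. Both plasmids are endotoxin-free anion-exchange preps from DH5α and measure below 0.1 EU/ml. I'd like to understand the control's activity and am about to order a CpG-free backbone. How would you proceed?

I would clean the existing DNA before ordering anything. A low endotoxin reading leaves other bacterial immunostimulants unmeasured, and Triton X-114 extraction may eliminate most of your delay.

Reserve half the empty vector. Process the remainder and your IL-12 plasmid identically with endotoxin-free solutions.

First wash the detergent three times in ten volumes of TE, pH 8.0, each time allowing six hours at 4°C and a night at 37°C and keeping the lower phase. Add 0.03 volumes to DNA at 0.8 mg/ml in TE containing 0.3 M sodium acetate, pH 5.2. Vortex, leave on ice for 15 minutes, and move to 37°C for ten. Spin at room temperature (400 × g, two minutes). Put the upper phase through two further rounds, precipitate with 0.7 volumes of isopropanol, wash in cold 70% ethanol, and resuspend in TE.

The evidence comes from a single laboratory, so run PBS, reserved vector and cleaned vector yourself, with matched dose and supercoiled fraction. Judge by growth curves, as survival can hide this effect. If the delay vanishes, contamination is likeliest. Otherwise, try your CpG-free backbone.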